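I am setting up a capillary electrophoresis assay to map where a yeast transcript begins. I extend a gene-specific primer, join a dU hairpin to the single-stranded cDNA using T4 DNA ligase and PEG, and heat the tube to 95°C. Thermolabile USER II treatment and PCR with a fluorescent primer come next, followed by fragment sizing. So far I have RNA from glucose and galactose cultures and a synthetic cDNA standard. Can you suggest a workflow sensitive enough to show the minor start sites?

Peaks in such traces come chiefly from cDNAs whose hairpins have been cut, because closed ones are poor PCR templates. USER II added to your heated ligation will leave around 90% closed, although it handles free adapter well in ligation buffer. Rare start sites could be missed, whichever instrument reads the products.

The essential move is to change the mixture before digesting. Adjust the cooled sample to 50 µL with water, purify it on silica that holds short single strands, and release it in 16 µL of water. Combine this with 2 µL of 10× CutSmart and 2 µL of USER II (1 U/µL) for a 15-minute incubation at 37°C. You give up about a tenth of the product, and the large majority of what remains is cut. Repurify to remove adapter fragments, and optimize the cycle count. Choose a hairpin with a stem dU, which outperforms a loop dU.

These estimates are not specific to your assay, so ligate, heat and purify your standard too. Compare equal portions with and without enzyme on a denaturing gel, where digestion should remove most of the intact ligated band.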